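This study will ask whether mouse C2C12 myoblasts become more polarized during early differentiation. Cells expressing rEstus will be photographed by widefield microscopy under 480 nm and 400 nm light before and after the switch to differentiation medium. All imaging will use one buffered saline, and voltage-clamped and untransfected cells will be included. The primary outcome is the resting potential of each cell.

We will define a thin perimeter mask at 480 nm, excluding parts adjoining intracellular spots at 400 nm. Background-subtracted F480/F400 will come from this single mask, including in calibration cells.

Whole-cell averages are unsuitable because voltage-insensitive sensor in organelles can appear only at 400 nm, producing a variable false depolarization that untransfected controls cannot correct. Changes in trafficking could then pass for electrical changes during differentiation.

Because existing evidence is qualitative and limited to HEK293T cells, we will examine both channels at each stage and tighten masks wherever added cytoplasm lowers the ratio.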